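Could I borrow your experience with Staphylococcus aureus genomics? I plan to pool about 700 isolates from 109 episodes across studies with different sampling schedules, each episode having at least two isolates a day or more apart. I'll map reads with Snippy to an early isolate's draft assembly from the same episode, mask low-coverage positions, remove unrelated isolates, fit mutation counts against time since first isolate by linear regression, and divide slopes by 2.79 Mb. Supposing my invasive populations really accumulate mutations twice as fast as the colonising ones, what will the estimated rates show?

What Snippy counts is differences between one colony's reads and another colony's draft assembly. These include new mutations, but also diversity already present at first sampling and errors in the assembly. At roughly 1 to 3 × 10⁻⁶ substitutions per site per year, S. aureus gains about three to eight mutations annually. Even doubled, that is only 0.1 to 0.3 a week, whereas related colonies sampled on the same day can differ by several or even dozens. Assembly errors and collapsed repeats can add calls at good coverage, so your filters leave both sources in.

Imagine that no mutations arose during follow-up. The reference isolate would sit near zero at day zero, while later isolates would still differ from it, giving a positive slope. Two pre-existing differences over a week look like about 100 mutations a year, or 4 × 10⁻⁵ per site. Over six months, they look like four a year.

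A free intercept absorbs background shared equally by all points, but yours will differ between reference and other isolates, and among episodes and studies. Sampling span probably also tracks your comparison, since invasive episodes usually last days to weeks and carriage is followed for months. The background can therefore easily exceed the real invasive signal. Unequal variance alone would mainly distort your confidence intervals, and dividing by 2.79 Mb only rescales the problem.

I would not expect you to recover the twofold ratio. If your invasive episodes are the shorter ones, their rate will most likely be inflated, possibly by an order of magnitude, and could look faster even with equal true rates. Remove calls found by mapping each reference's own reads back, exclude self-comparisons, estimate background from same-day isolates, and fit episode-specific intercepts over comparable time windows. If few invasive episodes span months, these data probably cannot resolve a twofold difference.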